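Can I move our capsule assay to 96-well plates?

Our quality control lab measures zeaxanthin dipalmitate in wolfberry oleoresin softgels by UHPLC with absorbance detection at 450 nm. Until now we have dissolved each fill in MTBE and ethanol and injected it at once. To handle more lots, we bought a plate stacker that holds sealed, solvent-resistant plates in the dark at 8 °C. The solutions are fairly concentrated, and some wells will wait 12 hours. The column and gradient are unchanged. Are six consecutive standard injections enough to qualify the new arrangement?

No, because a short series of standards misses what happens during the wait. Run both the stacker and the injection compartment at 20 °C, and guard against oxidation with 0.1–0.2% butylated hydroxytoluene.

This diester can slowly leave a chilled solution despite the MTBE, apparently as crystals. The needle then samples depleted liquid, so an absorbance detector is affected just as a mass spectrometer would be. Losing around half within six hours is plausible, which could make good lots fail.

Qualify the holding time first. Put your strongest capsule solution into several sealed wells, and inject from a fresh well immediately and every hour through hour 12. Fit a straight line to area against hours, then calculate 100 × slope / intercept to get percent drift per hour. If the area falls, mix an aged portion at room temperature and reinject it. A rebound points to precipitation and calls for more warmth, greater dilution, or extra MTBE if the peaks tolerate it.

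Capsule oil may change the loss rate, so rely on your own time course. Measure repeatability once that is flat.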